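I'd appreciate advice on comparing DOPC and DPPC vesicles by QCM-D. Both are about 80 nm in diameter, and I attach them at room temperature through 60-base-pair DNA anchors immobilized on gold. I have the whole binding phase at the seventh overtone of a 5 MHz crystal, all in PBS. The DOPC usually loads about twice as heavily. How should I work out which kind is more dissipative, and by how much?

When vesicles sit on tethers, twice the coverage produces twice the frequency shift but only about 1.8 times the dissipation. Dividing ΔD by |Δf| would therefore shortchange your DOPC by around 10%. Projecting that quotient back to zero, as people do for direct adsorption, barely helps, because flow-mediated interactions keep it rising at the lowest measurable loadings.

Describe each lipid with ΔD = a|Δf|^0.85 instead. Start by resetting both baselines just before the vesicles arrive, with the same frequency normalization throughout. Take everything between clear emergence from noise and drift and the plateau, binned so that all stages count comparably. Inspect the log-log slopes, and if both are close to 0.85, average ln ΔD − 0.85 ln |Δf| and exponentiate to obtain a.

Your answer is a(DOPC)/a(DPPC). Make sure it survives trimming both datasets to their overlapping range and that ΔD/|Δf|^0.85 stays level. Quote each a with its units, exponent and window. If the lipids need different slopes, compare their ΔD at a frequency shift both reach.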